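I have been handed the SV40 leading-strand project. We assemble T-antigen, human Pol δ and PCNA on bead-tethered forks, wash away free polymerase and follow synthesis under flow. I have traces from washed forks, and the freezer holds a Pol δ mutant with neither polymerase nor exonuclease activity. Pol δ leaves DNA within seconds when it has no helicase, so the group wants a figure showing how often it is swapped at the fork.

My instinct is to add the mutant and expect shorter runs. But T-antigen holds Pol δ, so that brief solo lifetime need not apply. The mutant might even lengthen runs by stabilizing the helicase while the resident stays put. I therefore need washed forks alongside matched concentrations of active and dead enzyme, scoring uninterrupted runs. Shorter runs with dead than active enzyme would suggest exchange, while equal lengthening would suggest stabilization, without proving binding. To claim displacement, I need shortening below the washed baseline, because replacing a departed polymerase cannot cause that.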